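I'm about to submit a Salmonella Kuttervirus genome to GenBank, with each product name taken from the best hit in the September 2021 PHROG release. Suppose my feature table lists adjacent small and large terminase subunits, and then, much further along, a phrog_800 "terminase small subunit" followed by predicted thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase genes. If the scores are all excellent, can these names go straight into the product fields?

Enter the phrog_800 product as "putative deoxynucleoside kinase", because its terminase label is probably wrong. A phage normally has one small terminase, and yours already has one beside the large subunit. The distant gene sits with predicted nucleotide metabolism genes, and this family's sequence profile matches deoxynucleoside kinases of known structure. The activity hasn't been shown experimentally and the substrate could differ, hence "putative".

An excellent score only tells you that the protein belongs with the family. It says nothing about whether the family was named correctly, and related genomes annotated from PHROG will simply repeat the name.

To document the change, build a profile with HHblits against UniRef30 and search pdb70. Take the first hit with a probability above 80% and an E-value below 1e-3, and look at the alignment to see that it covers more than one small domain.

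Leave the adjacent terminase pair as it is. In the renamed gene's note field, give the original label, phrog_800, the September 2021 release, the structural hit and the neighboring genes.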